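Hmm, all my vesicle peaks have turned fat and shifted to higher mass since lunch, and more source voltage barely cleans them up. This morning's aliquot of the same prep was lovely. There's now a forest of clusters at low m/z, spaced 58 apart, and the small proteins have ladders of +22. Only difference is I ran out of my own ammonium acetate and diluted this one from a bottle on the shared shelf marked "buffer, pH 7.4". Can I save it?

Yes, very probably. That bottle contained sodium chloride, and was likely PBS or another buffered saline. The spacing of 58 is NaCl, and each +22 is sodium replacing a proton. The salt broadens your peaks and adds mass, but it is unlikely to have harmed the complexes.

Make fresh ammonium acetate at this morning's concentration and pH, using MS-grade solid and ultrapure water. If you have any untouched prep, dilute some in that and run it first.

For the salty aliquot, use a prerinsed 100 kDa centrifugal filter, or 10 kDa if you want to keep the free small proteins. Do five or six rounds of tenfold dilution and concentration at 4 °C, comfortably below the rated speed, without letting it run dry. Keep the flow-throughs until you have signal again.

If the volume is tiny or your vesicles stick to filters, microdialyse overnight in the cold with two or three buffer changes. Two passes through equilibrated desalting spin columns are quicker, though you may lose more material. Salt trapped inside vesicles can linger, so if adducts persist, sonicate briefly on ice in ammonium acetate and exchange once more.

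Use a new emitter and return to this morning's voltages. The clusters should disappear and the peaks return to their earlier masses. If clean buffer still gives clusters, clean the inlet.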